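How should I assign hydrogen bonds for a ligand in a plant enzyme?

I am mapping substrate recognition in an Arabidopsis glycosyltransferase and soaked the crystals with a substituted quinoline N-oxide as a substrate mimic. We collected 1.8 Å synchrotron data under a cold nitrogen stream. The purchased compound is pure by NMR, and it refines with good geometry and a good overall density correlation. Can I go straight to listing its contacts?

First establish where the ligand's oxygen is. A quinoline N-oxide can rearrange in the crystal, most plausibly to the 2-quinolone. That moves the oxygen about 2.6 Å and makes the nitrogen a hydrogen-bond donor, which changes your contact list. Most atoms stay put, so the correlation can remain good. X-rays are the presumed trigger, but observations are too few to say how often it happens.

Take out the ligand and pocket waters and compute a simulated-annealing omit map. Use the substituent and ring outline to exclude a flip, then identify the atom bearing the oxygen density. In your current difference map, a hole on oxygen alone points to loss. An accompanying positive peak 1.2–1.4 Å from the neighboring carbon points to migration.

In that event, run matching refinements with separate dictionaries, using about 1.30 Å for N–O and 1.24 Å for C=O. Compare residual peaks, oxygen B-factors against the ring, and bonding partners. Intact mass cannot separate these isomers.

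List contacts for the species the map supports, deposit it, and mention what you soaked in. If neither wins, keep the N-oxide and flag the ambiguity.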